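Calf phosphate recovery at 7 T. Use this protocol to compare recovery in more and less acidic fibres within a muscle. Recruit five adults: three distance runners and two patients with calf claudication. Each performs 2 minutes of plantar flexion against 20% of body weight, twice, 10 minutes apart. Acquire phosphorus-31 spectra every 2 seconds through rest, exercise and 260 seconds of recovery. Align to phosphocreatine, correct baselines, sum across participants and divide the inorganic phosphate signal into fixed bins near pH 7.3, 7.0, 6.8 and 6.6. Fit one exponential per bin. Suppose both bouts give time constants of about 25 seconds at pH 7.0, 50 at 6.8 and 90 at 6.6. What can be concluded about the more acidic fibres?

I first need to know whose phosphate fills each bin. A load of 20% of body weight is probably modest for a runner but demanding for a poorly perfused calf. Roughly, I'd expect runners to finish near pH 7.0 and recover with time constants of 20 to 30 seconds, while patients might reach pH 6.5 to 6.8 and need 60 to 120 seconds. Patients might also accumulate 25 mM phosphate against a runner's 10 to 15. The acidic bins would then be mostly patient signal and the neutral bin mostly runner signal. That threefold to fourfold difference between people could explain the entire 25 to 90 second spread, even if all fibres within each calf recovered identically.

I also wonder whether a bin keeps following the same fibres. Phosphocreatine resynthesis releases protons, so pH can fall roughly another 0.1 unit early in recovery before rising over several minutes. With bins only 0.2 units apart, signal migrates during the fit, initially draining the neutral bin and topping up acidic ones. That could appreciably exaggerate the trend.

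The timing worries me less. Sampling every 2 seconds easily captures a 25 second decay, and 260 seconds covers about 94% of a 90 second one. Ten minutes should largely restore phosphocreatine, although pH may lag. But agreement between bouts doesn't help with attribution, because the same people fill the same bins twice.

I can therefore conclude only that the pooled acidic signal disappears more slowly, most likely because it comes from patients with limited oxygen delivery. It doesn't show that more acidic fibres recover more slowly than their neighbours. I'd analyse each person separately, adjust the load to produce resolvable phosphate components within one localised muscle, and track each component's area and chemical shift over time before comparing recovery within individuals.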